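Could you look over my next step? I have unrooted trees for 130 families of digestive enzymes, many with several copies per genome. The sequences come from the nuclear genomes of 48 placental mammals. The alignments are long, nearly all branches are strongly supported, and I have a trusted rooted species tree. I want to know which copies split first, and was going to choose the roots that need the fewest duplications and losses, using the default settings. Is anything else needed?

These are nuclear genes of placental mammals, so horizontal transfer among your species is negligible. Default reconciliation becomes a poor guide to the root when genes often move between lineages, as they do in bacteria and archaea. That is when transfer costs need raising, or roots need to come from branch lengths. Your families have grown and shrunk through duplication and loss, which is what your model describes, so go ahead as planned.

1. Map each sequence to its species, and confirm that isoforms of one gene have not been entered as separate copies.
2. Run duplication-loss reconciliation at the default costs, scoring every branch as a possible root.
3. Take the root with the lowest score. Where several tie, report them all.
4. Read the order of duplications from the rooted trees, working outward from each root along nested splits.

Incorrect branches can create spurious duplications and losses, so glance at the support around any split central to your conclusions. With your long alignments and well supported trees, that should be a routine check.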